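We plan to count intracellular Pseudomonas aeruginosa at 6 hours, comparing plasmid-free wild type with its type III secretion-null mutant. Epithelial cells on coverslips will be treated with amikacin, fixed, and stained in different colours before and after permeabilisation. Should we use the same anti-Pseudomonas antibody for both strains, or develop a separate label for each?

Dead bacteria clinging outside would be most people's concern, but your two colours identify those. A subtler issue with a shared label is that it can change its subjects' behaviour, and change one more than another. In live imaging, inducing plasmid-borne GFP with arabinose can curb wild type's secretion and cytoplasmic spread, so that it looks more like the mutant.

For that to happen, the label must meet living bacteria. Yours arrives after fixation, when their numbers and positions are already set.

Use the same antibody for both. Process the coverslips together, with matching dilutions and exposures, and count as intracellular those bacteria that stain only after permeabilisation.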